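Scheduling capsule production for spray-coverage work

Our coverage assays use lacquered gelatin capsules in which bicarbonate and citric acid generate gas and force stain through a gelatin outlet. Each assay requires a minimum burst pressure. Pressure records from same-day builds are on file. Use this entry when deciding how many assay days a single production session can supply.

1. Plan on about three days per batch, because longer storage is unproven.
2. Use undried acid monohydrate. Drying slows gas release, apparently letting the wetted outlet weaken, and can more than halve burst pressure.
3. Build and foil-seal at 15–19% relative humidity to limit early reaction. Avoid cold and desiccant, which embrittle shells.
4. If steady timing demands dried acid, add an enteric coat to protect the outlet during 30 minutes of pressurization in simulated gastric fluid.
5. Before booking assays, check five fresh and five stored capsules against the minimum, since supporting data are few.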